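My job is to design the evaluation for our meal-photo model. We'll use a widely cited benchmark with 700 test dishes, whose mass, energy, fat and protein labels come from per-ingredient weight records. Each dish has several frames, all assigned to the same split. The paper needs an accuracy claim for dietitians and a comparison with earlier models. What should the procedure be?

Leakage between frames is the obvious worry, but no dish straddles the splits.

Less obvious is that several targets descend from the same component records. Where values are derived this way, one bad entry contaminates them all, and its size can make up for its rarity. Being widely cited doesn't protect a dataset from that.

If one rice weight were 8 kg too high, our mean absolute error for mass would rise by about 11 g, and a 50 g residual standard deviation would become roughly 300 g. I'd be telling dietitians that the model is six times less precise than it is.

The procedure must start with the labels, before I see any output. I'll tabulate each target's spread and extremes in every split, check ingredients against customary portions, and confirm that they add to the stated totals. Then I'll inspect photographs of whatever stands out. Clear decimal slips get corrected, with mass and every nutrient recomputed. Big meals that are real remain, irreparable records are excluded, and each decision is logged.

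If that changes anything, I'll score one set of predictions twice, recomputing the reference mean for each percentage error. The paper will carry the original-label scores for comparison with earlier models, the corrected-label scores for the accuracy claim, and the number of dishes affected.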